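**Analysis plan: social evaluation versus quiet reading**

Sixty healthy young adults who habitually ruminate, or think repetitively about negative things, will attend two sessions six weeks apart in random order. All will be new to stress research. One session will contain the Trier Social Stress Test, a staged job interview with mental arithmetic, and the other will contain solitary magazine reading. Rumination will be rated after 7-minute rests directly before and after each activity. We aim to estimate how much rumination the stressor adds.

We will subtract each person's change across reading from their change across stress. Within-person comparisons become troublesome when the stress test itself is repeated: among healthy young high ruminators, a second test about six weeks later leaves hardly anyone reliably above a resting baseline taken before control tasks and brain stimulation. Our participants face the panel only once, whichever order they draw, so every stress response is a first response. We will therefore use both sessions in a standard crossover analysis and report the mean difference with its 95% confidence interval.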